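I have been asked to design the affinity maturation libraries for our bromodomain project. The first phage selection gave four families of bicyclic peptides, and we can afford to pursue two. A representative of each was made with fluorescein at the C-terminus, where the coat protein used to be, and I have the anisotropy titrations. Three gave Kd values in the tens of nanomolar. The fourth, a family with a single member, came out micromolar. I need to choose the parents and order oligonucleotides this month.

These numbers arose by cutting a peptide loose from its phage, putting a dye in its place and watching the conjugate tumble more slowly as it binds. Each Kd therefore includes whatever the dye does. An end that carried coat protein may still fail with fluorescein, which could clash with the bromodomain or distort the loops. My micromolar singleton could be the best parent, and leaving it out would exclude all its descendants too.

The oligonucleotides must wait. I will order all four peptides unlabelled, measure them by surface plasmon resonance and choose the parents on those affinities. I will also get N-terminally labelled versions with short spacers, so that each chosen family has two candidate tracers. I will use one whose Kd is within a few-fold of the free peptide's.

There is too little evidence to say how often a dye misleads this badly, and avidity on phage does rescue poor binders. If the singleton is still weak without its dye, I can design the libraries without it.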